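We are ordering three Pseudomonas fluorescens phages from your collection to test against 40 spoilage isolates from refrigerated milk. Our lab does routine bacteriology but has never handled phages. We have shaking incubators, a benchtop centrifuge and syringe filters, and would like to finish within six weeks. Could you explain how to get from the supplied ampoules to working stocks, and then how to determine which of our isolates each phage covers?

Grow each phage on its designated host, then spot dilutions onto your isolates. Six weeks is enough, but order those hosts too.

1. In week one, grow the hosts at 25 °C in tryptic soy broth. Rehydrate dried phage in 0.5 mL of broth, unless its sheet specifies otherwise, and reserve half.
2. Mix 100 µL of each tenfold phage dilution with 100 µL of overnight host and 3 mL of broth containing 0.6% agar and 5 mM CaCl2, cooled to 45 °C. Pour immediately onto agar plates and incubate overnight. Plaque count times dilution factor times ten gives PFU/mL.
3. In week two, flood nearly cleared plates with 5 mL of SM buffer or broth for four hours. Centrifuge at 4,000 × g for 15 minutes, filter at 0.22 µm and titre, aiming for 10^9 PFU/mL. Label with phage and host, refrigerate, and handle each phage separately to avoid mixing stocks.
4. In weeks three and four, pour lawns of each isolate without phage and spot 5 µL of dilutions down to 10^-7. Include the designated host and a broth spot as controls, then repeat with fresh cultures.

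Coverage can depend on the strain that last produced the phage, for example because its DNA methylation protects the phage from an isolate's restriction enzymes. To check yours, also grow each phage on a susceptible isolate from the first run, if there is one. Test both stocks at equal titre in the repeat and report them separately.

Count an isolate as covered only if individual plaques appear, because concentrated lysate can clear lawns without multiplying. Use the remaining fortnight to test promising pairs in refrigerated milk, where activity may differ.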